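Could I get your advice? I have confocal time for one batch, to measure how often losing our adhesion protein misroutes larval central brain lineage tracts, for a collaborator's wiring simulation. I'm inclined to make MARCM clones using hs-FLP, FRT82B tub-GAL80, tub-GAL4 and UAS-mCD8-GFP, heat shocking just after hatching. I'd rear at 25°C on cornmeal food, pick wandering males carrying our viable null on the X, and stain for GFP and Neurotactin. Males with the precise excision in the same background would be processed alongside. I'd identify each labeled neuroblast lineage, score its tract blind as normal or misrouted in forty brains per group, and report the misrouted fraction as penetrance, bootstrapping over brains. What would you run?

With the null on the X and recombination on 3R, your clones will be labeled lineages in an entirely mutant animal. That suits a simulation of losing the protein everywhere, although it won't establish cell autonomy. It also removes the worry about protein lingering after clone induction. The precise excision handles background, and bootstrapping over brains respects the dependence among clones sharing an animal.

My concern is the step where you identify each lineage. Lineages are recognized largely by where their tracts run within the Neurotactin scaffold. That works in normal brains, and in ordinary MARCM, where a mutant clone sits among essentially normal neighbors. Here the trajectory is both your identifier and your outcome, and the landmarks are mutant too. A tract that joins its neighbor's fascicle could be named as that neighbor and scored normal, while a badly misrouted one could be dropped as unidentifiable. Both errors would lower your penetrance, and blinding prevents neither. I can't say how common they would be, but switching fascicles is a very plausible result of losing adhesion.

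FRT19A clones in heterozygous females would restore the landmarks, but would measure loss within single lineages, a different quantity. Your existing stain offers a cheaper remedy, because cell body position and the initial tract segment should depend less on later routing choices, though clusters can shift too.

I would run your cross and forty brains per group, collecting stacks through each whole brain lobe. Assign each clone to a lineage or small candidate group from its cell bodies and initial segment before viewing the distal tract, then judge its route, using missing or doubled Neurotactin tracts nearby to expose a switch. Keep every unresolved clone in the denominator, and give your collaborator penetrance for each genotype as a range, with those clones counted first as normal and then as misrouted.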